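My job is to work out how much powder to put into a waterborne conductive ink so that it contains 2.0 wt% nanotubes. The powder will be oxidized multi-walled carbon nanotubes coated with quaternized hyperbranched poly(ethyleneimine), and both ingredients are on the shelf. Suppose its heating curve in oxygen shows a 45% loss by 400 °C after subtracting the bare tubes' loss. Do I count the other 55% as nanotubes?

The support here is combustible. Such coated tubes lose far more by 400 °C in oxygen than the blank and nitrogen-derived polymer explain, likely because some tube carbon burns too. Using 55% could therefore overload my ink.

I'll wash and dry the powder, then measure nitrogen mass percentages (N) in it, the starting tubes and the exact polymer applied. The estimated polymer fraction is w = (N_powder − N_tubes)/(N_polymer − N_tubes).

Keeping the curve only as evidence of coating, I'll use 2.0/(1 − w) grams of that dry powder per 100 grams of ink.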